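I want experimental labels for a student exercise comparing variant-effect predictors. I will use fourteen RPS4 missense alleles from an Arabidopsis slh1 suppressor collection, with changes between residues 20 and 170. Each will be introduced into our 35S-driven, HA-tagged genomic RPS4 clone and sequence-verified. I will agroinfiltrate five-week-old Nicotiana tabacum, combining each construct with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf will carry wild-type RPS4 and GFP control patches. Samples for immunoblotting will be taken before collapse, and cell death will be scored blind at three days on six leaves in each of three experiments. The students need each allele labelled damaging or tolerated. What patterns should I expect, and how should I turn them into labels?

Most of these alleles should weaken or abolish cell death with RRS1-SLH1, and probably with both effectors too, since residues 20 to 170 lie in the TIR domain that all three responses need. Some proteins may be scarce on the blot, while others accumulate but cannot signal. Either counts as damaging, provided wild-type RPS4 kills its patch on the same leaf. That control, blind scoring and three experiments deal adequately with leaf variation, and sampling before collapse keeps dying tissue from mimicking instability.

RPS4 overexpression can kill tobacco cells by itself, but coexpressed RRS1 normally restrains this, and a dead TIR domain should fail by either route. I doubt that would overturn many labels.

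The larger difficulty is where a tolerated allele would come from. These mutations were recovered because the plants escaped slh1 autoimmunity, so harmless substitutions were filtered out before I started. One could have come along with a causal mutation elsewhere, but that should be rare. If a suppressor allele gives full cell death, I think it more likely that 35S expression and a three-day endpoint have hidden a partial defect. I therefore risk either fourteen damaging labels, which reward a predictor that calls everything damaging, or a few false tolerated labels that penalise correct predictions.

I will keep the assay and add a similar number of missense variants from the same region, drawn from natural accessions without consulting predictor scores. Those that match wild type in all three combinations will be labelled tolerated in this assay. Any allele with reproducibly reduced death in at least one combination will be labelled damaging. Suppressor alleles that look wild type will stay out of the scored set as unresolved, because their behaviour in Arabidopsis argues against calling them tolerated.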